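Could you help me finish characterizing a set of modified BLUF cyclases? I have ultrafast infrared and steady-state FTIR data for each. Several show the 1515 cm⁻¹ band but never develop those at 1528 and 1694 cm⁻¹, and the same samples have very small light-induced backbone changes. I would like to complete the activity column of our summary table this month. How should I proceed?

Enter "not yet determined" for now, and put your effort into kinetics under continuous illumination. Some of those samples could match wild-type kcat/KM.

Your two datasets may agree for unrelated reasons. Poor conversion per pulse can still fill a long-lived signaling state during steady exposure. Meanwhile, a population that adopts the active shape without light adds nothing to a difference spectrum. How often this happens is unknown, so here is how I would find out for your set.

First, compare visible spectra in the dark and with the light held on. Treat any flavin red shift as encouraging, but carry every sample forward.

Next, follow pyrophosphate release through coupled NADH oxidation at 340 nm, both lit and unlit. Absolute dark rates above wild type point toward pre-activation.

Then titrate ATP and fit the Michaelis-Menten equation. Give kcat, KM and their ratio separate columns, because good efficiency can conceal slow turnover.

Finally, confirm the rates by illuminating reactions without coupling reagents, quenching them, and adding those reagents afterward.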